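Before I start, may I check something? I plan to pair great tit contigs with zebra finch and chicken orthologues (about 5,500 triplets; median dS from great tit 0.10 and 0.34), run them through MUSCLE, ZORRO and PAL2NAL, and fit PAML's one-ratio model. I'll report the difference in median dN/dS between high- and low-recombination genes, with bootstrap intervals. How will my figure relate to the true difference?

The first thing I would weigh is alignment error, since misaligned codons look like amino acid replacements and inflate dN. At a dS of 0.10 and 0.34, however, most of these proteins will align unambiguously. ZORRO removes much of the doubtful remainder, and PAL2NAL keeps the codons in frame. A few bad exons or frameshifted contigs will survive, and they could matter greatly in a scan for positively selected sites. You are taking medians of whole-gene ratios, though, which a few extreme values barely move. To create a difference, errors would have to affect a substantial share of genes and fall preferentially in one recombination class. GC-rich microchromosomal genes do tend to be less well assembled, but extra errors there would raise their ratios and slightly narrow the expected gap. Masking also removes some real, fast-evolving sequence, which should lower both medians a little.

The other consideration is what the one-ratio model averages over. Your distances imply roughly 0.05 on each songbird branch and 0.29 on the branch connecting them to chicken, so about three quarters of the synonymous divergence lies on that long branch. If genes had often switched recombination class over that time, the contrast would be diluted. Bird karyotypes and broad recombination patterns are well conserved, so I would expect only mild dilution. A dS of 0.34 is also well short of troublesome saturation.

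Your figure should therefore be a sound estimate of the true difference, with the right sign and about the right size, and perhaps slightly conservative. I would go ahead as planned. Describe it as a difference in dN/dS averaged over the three-species tree, and report dN and dS alongside it so that readers can see which drives the contrast.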